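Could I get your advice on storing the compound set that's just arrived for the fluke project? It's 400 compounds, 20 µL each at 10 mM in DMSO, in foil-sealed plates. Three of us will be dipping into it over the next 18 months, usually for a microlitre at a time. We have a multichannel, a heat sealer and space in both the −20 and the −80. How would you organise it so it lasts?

I'd split it once into a few sealed copies, keep one in use at −20°C and leave the rest at −80°C. Your main enemies are water absorbed by the DMSO, which makes compounds precipitate, and repeated handling of your only stock.

1. Let the plates reach room temperature while sealed, mix, and spin for a minute at about 1,000 × g. Note any precipitate.
2. Dispense three 4 µL copies into V-bottom polypropylene plates, with fresh tips for every compound. Keep the remaining 8 µL or so in the originals as a reserve for confirming hits.
3. If your assay concentrations allow, add 36 µL of fresh anhydrous DMSO to the first copy. That gives 40 µL at 1 mM, which you can split into one working plate each.
4. Heat seal with DMSO-compatible peelable foil, label the plate sides and freeze in bags with desiccant.

Check the arithmetic before diluting. A 1 mM stock gives 10 µM at 1% DMSO, so if your flukes need less solvent or you screen higher, use 2 mM or stay at 10 mM. If you truly need a microlitre of 10 mM each time, you have only about 15 uses per compound after losses, so agree who gets what now.

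For everyday use:

- Always warm and spin before opening, then reseal promptly with fresh foil.
- Aim for no more than about ten thaws per plate. For a few compounds, pierce just those wells and reseal.
- Make dilutions in medium on the day and never return liquid to a stock.
- Keep one shared plate map with a log of thaws and withdrawals, and put one person in charge of the reserve.

Rehearse the transfer and sealing with plain DMSO first, using a multichannel accurate at these volumes, and avoid a frost-free −20, whose temperature cycles. Most compounds should last 18 months this way, but confirm important hits with fresh solid.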